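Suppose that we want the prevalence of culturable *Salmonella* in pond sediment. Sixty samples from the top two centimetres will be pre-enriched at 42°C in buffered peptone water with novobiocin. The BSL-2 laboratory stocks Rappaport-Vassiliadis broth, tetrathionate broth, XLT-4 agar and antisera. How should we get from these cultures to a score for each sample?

Using both broths seems thorough, yet both depend on growth in a harsh liquid. When every test crosses the same hurdle, one stumble spoils them all. Several proteins released from one kind of tether can likewise all suggest slow export from a starved cell, when possibly only the release is slow.

Here, joint failure would understate prevalence. With surface water, both broths can miss *Salmonella*, perhaps stressed cells, that grows directly from the pre-enrichment. For sediment this is only a suspicion, so test it before trusting two negatives.

Inoculate both broths and, on the same day, streak each pre-enrichment onto XLT-4. Incubate at 37°C and read at 24 and 48 hours, noting any overgrowth by sediment flora. Confirmed isolates found only on direct plates would demonstrate the loss. Accept a positive from any route, and reserve "not detected" for samples negative by all three.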